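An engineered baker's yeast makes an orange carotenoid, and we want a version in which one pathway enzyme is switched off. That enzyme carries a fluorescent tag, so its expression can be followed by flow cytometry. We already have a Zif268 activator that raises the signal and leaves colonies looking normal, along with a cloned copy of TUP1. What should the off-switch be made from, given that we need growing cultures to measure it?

Every reading requires cells that survive the fusion binding throughout their genome. Each position matches an L-base site with probability 1/4^L, so both strands of G bases offer about 2G/4^L matches. With 12 million bases, Zif268's nine-base site gives roughly 90. Stray activation may be harmless, but silencing one essential gene could stall growth. This probably explains why Zif268–Tup1 can prevent colony formation even at moderate expression, although the binding is unmapped. A 19-base operator gives far less than one match. Therefore, fuse Tup1 to TetR, insert four tet operators into the target promoter, and confirm normal growth.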